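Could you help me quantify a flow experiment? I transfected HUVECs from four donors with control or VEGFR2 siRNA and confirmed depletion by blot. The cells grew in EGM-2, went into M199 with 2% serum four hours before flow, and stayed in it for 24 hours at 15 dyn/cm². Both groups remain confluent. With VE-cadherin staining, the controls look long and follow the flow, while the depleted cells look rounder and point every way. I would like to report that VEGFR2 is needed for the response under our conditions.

Images like these arise as endothelial cells sense shear and gradually remodel their junctions and cytoskeleton along the flow. Removing a protein they rely on leaves them rounder and less ordered. With VEGFR2, the assay can mislead when shear is applied in EBM-2 with 2% serum, where depleted HUVECs still align and elongate. Yours were sheared in M199, where the requirement shows, and their earlier growth in EGM-2 is fine. You can analyze the images you have in the usual way.

Segment the VE-cadherin outlines of more than 500 cells from at least five fields in each channel, and fit an ellipse to each cell. Divide the major axis by the minor axis to obtain elongation. Use the angle between the major axis and the flow to calculate separate parallel and perpendicular fractions, keeping the cutoffs identical throughout.

Summarize each channel, then compare knockdown with control, paired by donor, and give the differences with confidence intervals. If they bear out what you see, report your conclusion as proposed, with the medium and shear stated.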